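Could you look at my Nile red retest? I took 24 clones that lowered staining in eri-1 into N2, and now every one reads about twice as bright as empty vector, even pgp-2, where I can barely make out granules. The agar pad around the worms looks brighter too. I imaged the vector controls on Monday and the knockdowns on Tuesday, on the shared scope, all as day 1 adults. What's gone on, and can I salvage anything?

Most likely the scope settings changed between Monday and Tuesday. RNAi can't brighten the agar, and pgp-2 should be much dimmer than vector. Its missing granules suggest the knockdown worked and you're mostly measuring background.

Compare the metadata from one raw file per day, then work through these:

- If exposure, gain, binning, objective or filter differs, that's probably your answer. Save your own preset and load it every session.
- If they match, suspect lamp intensity or a neutral density filter, which often go unrecorded. Check the log or ask whoever used it in between.
- If the scope was unchanged, consider more dye on Tuesday's plates, carried onto the pad. Use one dye batch and rinse worms briefly before mounting.

You can probably salvage a ranking. Measure a patch of empty pad in each image, subtract it from the worm signal, and drop any saturated images. Then compare Tuesday's clones with each other, using pgp-2 as the benchmark for a strong effect. If only exposure changed, dividing the subtracted values by exposure time also gives a rough comparison with Monday. I wouldn't call or reject hits on that, because treatment and day are completely confounded. Avoid normalising to Tuesday's median too, since many of these clones may really be dim.

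For the repeat, image vector, pgp-2 and the clones in one session, about 20 day 1 adults each, with vector at both the start and end to catch drift. Set exposure so vector granules reach about half to two thirds of the camera's range. Aim for three independent runs, and if you split the clones across days, give each day its own controls. Some will probably weaken in N2, which is less sensitive to RNAi than eri-1. If one or two stay brighter than vector once pgp-2 reads dim, retest them in both strains together, since a change in knockdown depth or the tissues reached may reverse an effect.

If this is live Nile red feeding, it mainly labels lysosome-related gut granules, so confirm the survivors with fixed Nile red or Oil Red O before calling them fat genes.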